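It is easy to mistake a mouse that freezes little for a naturally poor learner. But C57BL/6J mice that watch others receive tones and shocks later show less fear learning if housed alone from the day before watching. The training is unchanged, and why the housing matters is unknown.

Marrow can mislead too. Taken from a mouse with a body-wide gene deletion, it can yield excess bone-resorbing cells in defined medium, though deletion in culture has no detectable effect. The animal possibly primed or enriched the precursors. Both measurements bear the mark of where the subject previously lived.

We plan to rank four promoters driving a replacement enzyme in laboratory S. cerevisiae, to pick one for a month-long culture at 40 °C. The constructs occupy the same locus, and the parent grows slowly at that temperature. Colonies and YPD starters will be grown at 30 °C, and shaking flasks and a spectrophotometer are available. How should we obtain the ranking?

These cells will be raised in one setting and judged in another. The starter is their home cage or donor animal, and its influence may reach into the hot flask. Giving every strain the same starter conditions does not solve this, because a real growth advantage can still be missing for the first day or two. Reliance on enzymes and lipids made at 30 °C is a plausible, untested reason. An early ranking could thus be mostly noise, and cost us the best promoter.

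With mice and marrow, the unwanted history can be avoided. Here we let the cultures grow beyond it, finding the delay from our own readings:

1. Establish five separate lineages for each construct and the parent.
2. Inoculate 20 mL of YPD to OD600 0.1, and shake at 200 rpm and 40 °C.
3. Measure and restart at 0.1 every 24 hours for seven passages, dropping no candidate early.
4. Keep going if any strain's densities have yet to stabilise.
5. Rank the constructs using lineage means over the last three passages.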